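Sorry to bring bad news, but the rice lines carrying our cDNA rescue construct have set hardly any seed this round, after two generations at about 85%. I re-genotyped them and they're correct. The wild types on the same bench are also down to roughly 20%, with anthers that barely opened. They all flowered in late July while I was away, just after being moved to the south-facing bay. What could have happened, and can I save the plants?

This was most likely heat stress at flowering, and the plants can probably be saved. An hour or two above about 35 °C as the florets open can stop rice anthers shedding pollen. The wild types failed too, so there is no reason to suspect your construct.

Check the bay's temperature logs for flowering and the two weeks before, remembering that sunlit panicles can be hotter than a shaded sensor. Ask whether the pots dried out as well, since drought causes similar sterility and worsens heat damage.

The empty spikelets won't recover, but rice usually ratoons well. Harvest any ripe seed, keep any young tillers and cut the spent stems to about 15 to 20 cm. Move the plants to around 28 °C by day and 22 to 24 °C at night, feed them nitrogen and keep the soil wet without submerging the stubble. Expect new panicles in roughly four to eight weeks, with short days if your variety needs them.

Treat the wild types the same way, and check the new flowers for pollen shedding and dark iodine staining. As insurance, sow some seed from this or the previous generation now. Leave this round out of your rescue comparison, and put a shaded temperature logger at panicle height for the next.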